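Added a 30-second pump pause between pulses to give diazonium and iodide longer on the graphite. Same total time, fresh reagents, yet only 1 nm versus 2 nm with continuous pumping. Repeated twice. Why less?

Most likely, the pauses let iodine build up. The reaction that makes aryl radicals also makes iodine, which traps them very quickly, and only radicals formed right beside the graphite can graft. Continuous flow sweeps iodine away, while waiting can leave you with just a monolayer, about 1 nm.

Three other causes are worth considering:

1. You delivered less reagent. At the same pump rate and total time, pausing cuts the volume supplied. Match the volume by running longer.
2. The reaction moved away from your measuring spot. If the streams meet in the cell, stopping lets them interdiffuse, which can spread the deposit. Scratch at several positions across and along the channel, looking for a wider, thinner band.
3. Nitrogen bubbles or precipitate masked the surface during the stops. Watch during a pause, and if either appears, degas the feeds and keep the liquid flowing.

The quickest test is a continuous run at the same rate, lasting only as long as the pulsed run's total pumping time. About 1 nm means the pauses contributed nothing, while a thicker film means they actively hurt, which fits iodine trapping without proving it.

If you simply want more thickness, return to continuous pumping at the rate that gave 2 nm, since slowing down can also let iodine accumulate. Then run longer, allowing an hour or two because growth after the first layer is slow. Rinse all samples identically, since loose deposits can inflate the height.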